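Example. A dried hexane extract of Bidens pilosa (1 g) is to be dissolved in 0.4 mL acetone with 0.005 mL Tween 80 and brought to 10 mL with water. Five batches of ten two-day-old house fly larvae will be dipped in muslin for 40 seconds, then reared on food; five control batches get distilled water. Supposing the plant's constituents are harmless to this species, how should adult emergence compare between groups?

Adult emergence should be about the same in both groups, and high if rearing conditions are good.

The water controls lack the solvent and surfactant, so it is worth asking whether these could harm the treated larvae by themselves. The final mixture contains 0.4 mL of acetone in 10 mL, or 4%, and only 0.05% Tween 80. To lower emergence, that mixture would have to deliver a damaging dose through the cuticle in 40 seconds. This is very unlikely. Only a thin film stays on each larva, and its acetone soon evaporates or is diluted in the food. For scale, neat acetone is a routine carrier for applying small drops of test compounds to insects, and Tween at this concentration is a mild wetting agent. The immersion is too brief to drown maggots, and both groups undergo it.

With harmless plant constituents, most of the 50 larvae in each group should therefore pupate and emerge, with the totals differing by a few flies through ordinary variation between batches.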